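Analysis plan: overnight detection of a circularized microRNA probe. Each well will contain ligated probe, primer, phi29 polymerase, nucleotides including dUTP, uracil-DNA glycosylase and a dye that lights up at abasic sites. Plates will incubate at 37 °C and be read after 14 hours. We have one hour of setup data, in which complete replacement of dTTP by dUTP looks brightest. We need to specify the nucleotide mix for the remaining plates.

We will choose the mix by its 14-hour signal, because the ranking can reverse with time. High dUTP fractions tend to lead for roughly 100 minutes, whereas fractions below about 2% end up brighter. Our setup data could therefore select the wrong mix.

Holding dUTP plus dTTP constant, we will follow 0, 0.5, 1, 2, 10 and 100% dUTP for all 14 hours, subtract the dUTP-free control, and replicate the endpoint winner and its neighbors. We expect an optimum near 1%, but evidence across templates and dyes is thin, so our own curves will decide.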